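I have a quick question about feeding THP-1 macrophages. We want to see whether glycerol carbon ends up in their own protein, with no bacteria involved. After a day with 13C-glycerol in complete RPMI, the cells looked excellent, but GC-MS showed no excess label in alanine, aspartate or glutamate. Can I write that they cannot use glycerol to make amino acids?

You cannot conclude that yet. RPMI contains 11 mM glucose, and under a quarter of that can silence glycerol labelling in infected J774A.1 macrophages that look perfectly well. Whether THP-1 cells share this behaviour needs checking. Grow them normally, wash, and give 20 mM labelled glycerol plus 2 mM glutamine in RPMI with and without glucose. Omit glucose completely from the second condition, and protect those cells by harvesting at about six hours, checking viability. Label appearing only after withdrawal would show that they have the capacity under those conditions.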